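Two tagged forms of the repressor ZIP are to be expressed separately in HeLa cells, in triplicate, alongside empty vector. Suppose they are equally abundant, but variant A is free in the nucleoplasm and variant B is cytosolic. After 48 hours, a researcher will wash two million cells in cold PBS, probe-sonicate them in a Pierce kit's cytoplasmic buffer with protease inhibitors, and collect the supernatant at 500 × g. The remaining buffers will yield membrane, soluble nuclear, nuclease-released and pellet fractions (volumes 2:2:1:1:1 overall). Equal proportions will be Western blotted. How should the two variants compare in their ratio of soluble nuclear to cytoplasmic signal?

Let's follow each variant through the tube. Variant B starts in the cytosol, so it goes into the first supernatant. Variant A can reach the soluble nuclear fraction only if the nuclei hold on to it through the cytoplasmic and membrane extractions.

The kit achieves that with a mild detergent that opens the plasma membrane during gentle mixing. Here, though, we probe-sonicate in that first buffer, and sonication strong enough to break cells also breaks nuclei. Free nucleoplasmic protein spills out, and 500 × g cannot pellet it. To preserve a clear difference, we would need a substantial share of nuclei to stay sealed, which is unlikely with ordinary probe sonication. The unequal buffer volumes are harmless because we load equal proportions.

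So we should expect similarly low nuclear-to-cytoplasmic ratios for both variants, with most of each in the "cytoplasmic" fraction. A few surviving nuclei might put A slightly ahead, but it would still look misleadingly cytosolic. To see the real difference, we should omit sonication, mix gently on ice as the kit directs, and blot for a soluble nucleoplasmic marker alongside tubulin. Histones or lamins could pellet even from broken nuclei and falsely reassure us. Immunofluorescence against the tag would confirm the locations independently.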